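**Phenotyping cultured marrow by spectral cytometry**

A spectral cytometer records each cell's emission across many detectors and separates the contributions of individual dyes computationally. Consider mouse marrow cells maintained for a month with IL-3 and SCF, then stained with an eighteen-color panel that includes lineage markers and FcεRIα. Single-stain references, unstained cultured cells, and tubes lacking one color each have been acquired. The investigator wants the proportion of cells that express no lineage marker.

Unmixing separates dyes and can extract autofluorescence, but it cannot tell why an antibody is attached to a cell. The mast cells that dominate old IL-3 cultures bind antibodies nonspecifically, and this real fluorescence is correctly assigned to the lineage dyes. Fluorescence-minus-one (FMO) controls lack the antibodies responsible, so their boundaries misclassify a broad, dim population as positive.

The appropriate reference retains the rest of the panel while substituting controls matched for isotype, fluorochrome, and concentration for the lineage antibodies. Prepare it for each culture condition and age, unmix it like the sample, and place the threshold above its dim population. Verify that positive cells in fresh marrow exceed that threshold.

Heparin reduces the binding and should accompany Fc block in the full stain and both controls. Select the lowest concentration that brings isotype signal near the FMO without weakening true positives. Report lineage-negative cells separately by FcεRIα status.

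These recommendations rest on qualitative evidence from one culture system. To check them locally, compare isotype tubes with and without heparin. The excess above the FMO boundary should be mainly FcεRIα-positive and diminish with treatment.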